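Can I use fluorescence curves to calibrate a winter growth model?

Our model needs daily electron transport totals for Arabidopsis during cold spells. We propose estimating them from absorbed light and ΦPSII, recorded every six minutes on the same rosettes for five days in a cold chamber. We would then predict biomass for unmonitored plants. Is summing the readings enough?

Those totals could build measurement stress into your biomass predictions. Substantial inhibition has been reported, so far preliminarily, in chilled Arabidopsis given saturating-pulse readings more than once hourly.

Collect hourly data first. Concurrently, grow matched rosettes in identical cold and light, omitting daytime pulses and dark periods, and compare final ΦPSII, predawn Fv/Fm and growth. If monitoring leaves plants worse off, try spacing readings further apart and test again. Calibrate on six-minute data only if that rate also shows no penalty against spared plants.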